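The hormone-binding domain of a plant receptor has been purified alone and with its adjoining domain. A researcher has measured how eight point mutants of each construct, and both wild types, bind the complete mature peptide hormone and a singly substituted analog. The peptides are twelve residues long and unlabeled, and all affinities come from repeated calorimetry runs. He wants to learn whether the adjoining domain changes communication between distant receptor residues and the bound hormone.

**1. What can make such comparisons misleading?**

With a clipped, dye-tagged ligand, apparent effects of a neighboring domain can disappear when the peptide is lengthened, despite similar affinity.

**2. Is that a concern here?**

No. He used the whole hormone without a dye, so an extension would restore nothing.

**3. What should he do next?**

He should calculate each coupling as RT ln of the product of the single-mutant Kd values divided by the product of the wild-type and double-mutant values. Reproducible differences between constructs that clearly exceed propagated error can be credited to the adjoining domain.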